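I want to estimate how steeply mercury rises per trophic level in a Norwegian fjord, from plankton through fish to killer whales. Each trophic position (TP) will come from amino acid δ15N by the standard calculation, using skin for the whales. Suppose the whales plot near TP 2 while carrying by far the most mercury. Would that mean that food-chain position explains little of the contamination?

These whale values come from Norwegian skin, where the glutamic acid–phenylalanine equation reads about two levels low. That would distort my slope. Proline gives plausible values through TP = 1 + (Pro − Phe − 3.1)/4.5, but labs' results differ, and it can misrank species and, in killer whale teeth, diet groups. I'll check its level and order against known-diet whales, then relate mercury to it only within this population's skin. For finer diet differences, I'll skip threonine and first try clustering multi-amino-acid profiles, similarly checked. I'll leave the whales out of the cross-species slope.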